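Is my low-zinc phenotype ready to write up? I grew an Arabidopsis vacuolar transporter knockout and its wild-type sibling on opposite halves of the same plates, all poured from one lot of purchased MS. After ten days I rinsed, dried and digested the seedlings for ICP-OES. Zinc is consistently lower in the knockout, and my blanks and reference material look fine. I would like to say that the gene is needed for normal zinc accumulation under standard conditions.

First establish that your conditions were standard. Some purchased MS includes citrate, a chelator missing from the original recipe. It can be present at 50 µM, which exceeds the medium's 30 µM zinc. Citrate can reduce seedling iron and make otherwise similar genotypes differ in zinc. Split plates only cancel influences that act equally on both halves.

1. Ask your supplier for the complete composition, including stabilisers and chelators. Running the medium through the ICP won't detect citrate.

2. Prepare MS from separate salts. Per litre, use 1650 mg NH₄NO₃, 1900 mg KNO₃, 370 mg MgSO₄·7H₂O, 170 mg KH₂PO₄ and 440 mg separately dissolved CaCl₂·2H₂O. From 1000× stocks, supply 6.2 mg H₃BO₃, 16.9 mg MnSO₄·H₂O, 8.6 mg ZnSO₄·7H₂O, 0.83 mg KI, 0.25 mg Na₂MoO₄·2H₂O and 0.025 mg each of CuSO₄·5H₂O and CoCl₂·6H₂O. Supply 27.8 mg FeSO₄·7H₂O with 37.3 mg Na₂EDTA·2H₂O from a 100× stock stored dark.

3. Confirm that your other additives are citrate-free. Divide the batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. Set each to pH 5.7 with KOH before adding agar and autoclaving.

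4. Sow both genotypes on all three media and your purchased one. Collect at least three pools of roughly 200 seedlings per combination on day 10. Sample later too if you can, since older seedlings may differ without citrate.

5. Divide knockout by wild type for each metal and medium, and test for a genotype-by-citrate interaction.

If the ratio holds steady throughout, citrate probably matters little and your claim is supported. If the deficit disappears on homemade MS and returns at the product's citrate level, report a citrate-dependent phenotype. That can still be a real defect. Either way, state the medium's source and citrate concentration.

Support for this effect comes from very limited work, and how many products contain citrate is unknown, so test yours directly.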